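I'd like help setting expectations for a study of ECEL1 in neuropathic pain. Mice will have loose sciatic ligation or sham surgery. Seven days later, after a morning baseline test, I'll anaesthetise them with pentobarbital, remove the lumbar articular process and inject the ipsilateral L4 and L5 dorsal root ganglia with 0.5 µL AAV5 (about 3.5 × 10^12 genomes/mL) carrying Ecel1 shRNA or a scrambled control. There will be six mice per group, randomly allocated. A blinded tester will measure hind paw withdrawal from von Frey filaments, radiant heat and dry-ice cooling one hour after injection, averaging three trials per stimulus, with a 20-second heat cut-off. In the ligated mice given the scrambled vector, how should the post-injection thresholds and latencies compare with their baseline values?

Let's picture the mouse at testing. A scrambled vector should leave its hypersensitivity unchanged, but only an hour earlier it was under enough pentobarbital for bone surgery. That anaesthesia lasts very roughly an hour, and sedation, poor coordination and cooling last longer. All our readouts need a brisk withdrawal, so this effect is probably large. Blinding and randomisation won't remove it, because every animal is tested drug-free at baseline and sedated afterwards.

We might also weaken the limb by removing bone and injecting the ganglia. A careful 0.5 µL injection should largely spare motor axons, so that is probably a smaller, mainly one-sided effect, whereas sedation affects both paws.

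So we should expect higher von Frey thresholds and longer heat and cold latencies than baseline in the scrambled group, with some mice reaching the 20-second cut-off or being untestable. That would look like pain relief without being so. The shRNA group should look much the same, since AAV5 needs days to weeks to produce knockdown. We should test after several days of recovery and again at roughly two to four weeks, confirming motor function and Ecel1 knockdown. If day seven after ligation is essential, we inject about three weeks before ligating.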